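When screening T cell recognition by IFN-gamma release, it is natural to treat overlapping peptide pools and recombinant protein as interchangeable. For the tuberculosis antigens ESAT-6 and CFP-10, they do perform similarly in overnight ELISpot on peripheral blood mononuclear cells (PBMC). In 7-day cultures of whole blood diluted 1:10, however, 15-mer pools at 3 µg/mL per peptide give little or no IFN-gamma in most healthy adults with probable TB exposure, while the proteins give far more. Results differ between labs, so check this in your own assay.

By day 7, the peptides are undetectable in the supernatant by mass spectrometry. The proteins also decline sharply but remain detectable by Western blot. One possible but unproven explanation for the gap is that blood proteases degrade the peptides too early to sustain stimulation, although endotoxin in the proteins may instead inflate their signal. Don't assume that the extra signal is all antigen-specific.

Peptides remain a good choice for isolated PBMC, where they match protein overnight and, for ESAT-6 at least, in cultures of up to seven days. They also work in overnight whole blood, as in QuantiFERON, although whether they match protein there is less certain. It isn't established that the 7-day gap extends to other antigens, peptide lengths, doses or blood dilutions, or to TB patients, but protein is the place to start in similar long cultures.

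1. Use recombinant protein at 5 µg/mL for 7-day cultures of 1:10 blood, in 1 mL volumes. Expect typical responses to rise from near zero to hundreds or thousands of pg/mL, with two to three times as many donors responding.
2. Include an irrelevant protein made the same way, with similar endotoxin, and use unexposed donors to set positivity thresholds.
3. If you have only peptides, use them at 3 µg/mL each in overnight PBMC ELISpot.
4. Don't rank candidates across formats, or discard one solely on a negative 7-day whole blood result with peptides.

Before screening, run a known antigen in both formats, alongside the irrelevant protein, in 7-day blood from a few known responders and unexposed donors, and confirm that the pool works overnight. A signal from the irrelevant protein or in unexposed donors points to contamination or cross-reactivity, which needs resolving before you trust protein responses. Unless your peptides prove to work at day 7, use protein for week-long whole blood cultures and keep peptides for overnight or PBMC assays.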